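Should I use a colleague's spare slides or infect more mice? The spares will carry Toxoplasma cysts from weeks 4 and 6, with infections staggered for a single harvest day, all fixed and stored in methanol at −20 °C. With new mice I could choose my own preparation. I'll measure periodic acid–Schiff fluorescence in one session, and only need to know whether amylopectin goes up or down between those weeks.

Best answer: Unequal slide age is the usual concern in a time course, but your single harvest removes it.

You are also inheriting a preservation method, and those can change how brightly a given amount of material stains. Yours does. Through some unknown mechanism, cold methanol leaves cysts dimmer than 30 minutes in 4% paraformaldehyde followed by phosphate-buffered saline at 4 °C, the preparation of choice for strong signal.

That misleads people who apply cutoffs from brighter preparations or compare across fixatives. You want only a direction, among slides treated alike, and trends across infection survive methanol. Both groups may be muted without changing which is higher.

Use the spares. Stain them together, choose one exposure that doesn't saturate the brightest cysts, image about thirty random cysts per group, and report which way the signal moves.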